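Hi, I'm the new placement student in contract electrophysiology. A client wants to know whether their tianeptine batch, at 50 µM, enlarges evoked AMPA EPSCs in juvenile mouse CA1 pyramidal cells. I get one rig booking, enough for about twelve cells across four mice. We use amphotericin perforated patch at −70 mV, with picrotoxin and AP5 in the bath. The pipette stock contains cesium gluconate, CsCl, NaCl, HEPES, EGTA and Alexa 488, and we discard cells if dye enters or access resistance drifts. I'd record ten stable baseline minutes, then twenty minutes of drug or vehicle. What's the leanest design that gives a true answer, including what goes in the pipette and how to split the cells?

Let's start at the pipette tip, since a solution without ATP or GTP can look worrying when a drug's effect may depend on kinases. Amphotericin pores pass small monovalent ions, so the cell keeps its own nucleotides and enzymes, while the EGTA stays in the pipette and leaves calcium signaling alone. We would lose that protection if the patch ruptured, but then Alexa 488 would enter and we would discard the cell. Supplements would buy us nothing.

Cesium and chloride do cross, but picrotoxin blocks the GABA-A current, and AP5 at −70 mV leaves us an essentially pure AMPA response. Continuing perforation could lower access resistance and mimic enlargement, which our stable baseline and drift rule already cover. Slow changes in the stimulated fibers will also appear in vehicle recordings, so those deserve half our cells.

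The tianeptine arrives through the bath, is soluble enough at 50 µM, and has twenty minutes to penetrate the slice and act. We can't assume its effect washes out, so each recording needs a fresh slice. We needn't identify its receptor or build a concentration curve, because the client has asked about one batch at one concentration.

That leaves allocation. Giving whole mice a single treatment would mix animal differences with the drug effect, so we want both treatments within each mouse. Normalizing each cell to its own baseline removes much of the remaining variation. If those changes scatter by about 15 percentage points, six cells per group should detect an increase of roughly 30%.

Keep the pipette stock unchanged, with the usual amphotericin. Record six drug and six vehicle cells, one per slice, in random order, split 2:1 in two mice and 1:2 in the others. Compare baseline-normalized amplitudes over the final five minutes, accounting for mouse, and report the difference with its confidence interval. We can be fairly confident of catching a substantial enlargement, though a small one could escape us.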